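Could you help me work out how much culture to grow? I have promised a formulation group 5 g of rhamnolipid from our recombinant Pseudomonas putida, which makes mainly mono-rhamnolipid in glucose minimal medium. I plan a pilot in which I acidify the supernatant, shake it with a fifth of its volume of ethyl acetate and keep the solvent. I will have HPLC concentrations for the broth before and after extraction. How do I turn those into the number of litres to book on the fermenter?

Base the booking on the mass you collect in clear solvent, which needs one more HPLC sample. Under these conditions nearly all the rhamnolipid leaves the water, yet roughly a third to three quarters never reaches the clear solvent. Your two broth readings would suggest almost complete recovery, and you would grow far too little.

Run the pilot this way.

1. Save some cell-free supernatant and record the volume you will extract.
2. Adjust that portion to pH 3. A layer called an interphase will form between the liquids, and there is less of it at pH 3 than at pH 1, 6 or 8. Still expect to lose a third or more.
3. Add one volume of ethyl acetate to five of supernatant. Shake for 30 minutes at 250 rpm and room temperature, then centrifuge.
4. Collect the clear solvent, keep the interphase, and measure the volumes of solvent and water.
5. Run HPLC on the starting supernatant and both final phases. Multiply each concentration by its volume.
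6. Divide the mass in the solvent by the starting mass to get recovery.

The litres of supernatant you need are 5 g divided by the product of titer, in g/L, and recovery. If recovery were one half, you would need twice what the titer alone suggests.

As for why product goes missing, the likely explanation is that proteins and peptides in the interphase trap it, but that has not been established. There may instead be too little free solvent, since much of the ethyl acetate dissolves in the water and some may sit in an emulsion. Analyzing an acetonitrile extract of the interphase can show whether your product is there, though not why. The calculation is the same under either explanation.

If the interphase holds product, you can try re-extracting it or using more solvent, but neither is a proven cure. Book the fermenter on the recovery you actually measure in the solvent.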